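Worms taken straight from food can lack an odor-removal response

The AWC olfactory neurons of C. elegans are known for a calcium rise when an attractive odor is removed. Yet wild-type adults taken straight from food show no evident rise after a one-minute pulse, while adults first held without food respond. The expected peak is missing from the trace altogether. Results differ between labs, so check this in your own setup.

The experiments at risk are sensory recordings in which animals go directly from their food to the microscope, or wait for varying times. Picking worms off the lawn and imaging at once can cost you a session of flat traces, and lead you to blame a working indicator, odor line or neuron.

Suppression of the response in fed animals requires the kinase CMK-1, and mutants lacking it respond whether fed or starved. Comparing genotypes only when fed can therefore make a loss of this suppression look like greater odor sensitivity. One possible explanation for the suppression is that internal nutritional state sets how responsive the neuron is. Another is that bacterial odors adapt it.

To obtain the response, hold adults on a food-free plate before imaging. The time needed is uncertain, so try several intervals and choose one that gives reliable responses. Record the time off food, including time in the imaging device, and match it across groups. When comparing genotypes, a workable design is to image each both fed and starved.

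The effect holds for isoamyl alcohol at both 10⁻⁴ and 10⁻³ dilutions and for benzaldehyde, recorded at the cell body with GCaMP3, which could miss a very small response. With other odors, pulse lengths, indicators, neurons or species, compare fed and starved animals before assuming that feeding makes no difference.

For the check, image about ten wild-type adults straight from food and ten after a fixed time on a food-free plate, in one session with your own odor and indicator. If the starved animals respond better, make that food-free interval part of your protocol.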